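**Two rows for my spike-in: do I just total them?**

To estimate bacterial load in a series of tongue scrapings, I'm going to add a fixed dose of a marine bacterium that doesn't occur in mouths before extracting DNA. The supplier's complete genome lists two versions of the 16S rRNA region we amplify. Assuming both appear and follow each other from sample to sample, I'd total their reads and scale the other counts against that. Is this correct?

**Best answer**

It is. Totaling rows just because they follow each other goes wrong among native tongue bacteria, where even some variants from different families fluctuate in near unison. Those pairs need a whole-genome search before anyone treats them as one organism.

Your two sequences have a known source, because you are adding a fully sequenced strain that mouths lack. Their sum is simply that strain's signal. Total them, use the genome's full 16S copy number when calculating how many copies you added, and scale the samples as usual.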